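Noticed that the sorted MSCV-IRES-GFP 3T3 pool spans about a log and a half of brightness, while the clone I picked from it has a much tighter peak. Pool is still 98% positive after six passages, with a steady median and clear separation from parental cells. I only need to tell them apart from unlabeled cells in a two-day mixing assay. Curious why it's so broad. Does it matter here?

It doesn't matter for your assay. A pool that is 98% positive, stable and clearly separated from parental cells is ready to use.

That spread is normal because the cells carry different numbers of proviruses at different integration sites, and the surrounding chromatin affects expression. Your clone's cells all share the same integrations, so its peak is tighter.

I'd use the pool, since it averages out clonal quirks in growth or behavior. Run each population alone to set your gate or imaging threshold, making sure it includes the dim end of the pool.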